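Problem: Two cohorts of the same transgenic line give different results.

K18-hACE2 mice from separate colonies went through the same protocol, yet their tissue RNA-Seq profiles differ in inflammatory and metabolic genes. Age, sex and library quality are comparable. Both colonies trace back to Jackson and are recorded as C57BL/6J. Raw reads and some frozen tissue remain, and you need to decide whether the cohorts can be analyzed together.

Possible cause: The backgrounds may differ despite matching records. This line originated on C57BL/6J × SJL/J. C57BL/6J has a loss-of-function deletion in the redox gene Nnt, whereas SJL/J and most other strains do not. Jackson-derived animals can carry intact Nnt throughout a cohort, and repeated backcrossing can leave some carriers behind.

Remedy: Genotype every mouse, including direct purchases, unless both its parents are verified homozygotes. On tissue, run a PCR that distinguishes the two alleles. To work from reads, follow these steps.

1. Obtain exon 2 and exon 9 from a full-length Nnt transcript. The deletion spares the first and removes the second. Check the position of your target, because annotations number exons differently.
2. Scan each animal's raw reads for exact 31-base matches, for example with BBDuk. Score a pair once when either mate hits. Avoid gene totals, since the deleted allele still makes RNA and the standard reference is C57BL/6J.
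3. Score clear evidence of both exons as a carrier of intact Nnt, ample exon 2 alone as homozygous deletion, and little of either as unknown.
4. Test each zero. Multiply that animal's exon 2 count by the exon 9/exon 2 ratio of similarly prepared carriers, then halve it to allow for a heterozygote. Accept the zero only if the answer is comfortably above five.
5. Resolve marginal calls and zygosity by PCR.
6. Record genotype separately from supplier and breeding history, and tabulate it against colony and treatment. Fit it as a covariate if it varies independently, and otherwise report confounding.

Interpretation: An intact allele excludes pure C57BL/6J but does not identify the other strain, and the deletion does not prove purity. Background can influence outcomes, but evidence that Nnt itself is responsible is thin. Comparing littermates of different genotypes would help you test that explanation.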